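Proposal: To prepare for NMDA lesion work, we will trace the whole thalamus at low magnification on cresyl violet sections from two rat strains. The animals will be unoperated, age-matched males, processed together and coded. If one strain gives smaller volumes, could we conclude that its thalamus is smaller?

Review: These outlines rely on a stain that marks several cell types. After injury, reacting cells can fill a damaged zone and disguise its edge. But that requires an injury, and these rats have none. Their outlines follow normal anatomy, so a reliable difference would support your conclusion.

Your later lesions are another matter. At 7 T, one-hour T2 brightness can identify successes while overstating damage about fivefold. Low-magnification cresyl violet tracing can miss half the loss seen with NeuN, and more months later, probably as gliosis recedes. Labs' results are mixed, so check both when that work begins. For this comparison, keep the stain, sample evenly from a random start, and multiply summed areas by section spacing.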